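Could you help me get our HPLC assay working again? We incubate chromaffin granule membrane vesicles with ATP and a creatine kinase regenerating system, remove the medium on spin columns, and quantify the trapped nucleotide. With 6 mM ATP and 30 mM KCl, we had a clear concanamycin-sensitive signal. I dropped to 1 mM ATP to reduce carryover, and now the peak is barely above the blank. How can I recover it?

The usual first move is to add nigericin or ammonium, converting the pH gradient into more membrane potential. That is unlikely to help. The best chloride concentration falls as ATP falls, so your 30 mM is now far above an optimum of roughly 5 mM. Excess chloride suppresses transport while leaving much of the potential intact, whichever detector you use.

Start by remaking the reaction with 1 mM ATP, 5 mM magnesium acetate and 5 mM total chloride, counting any HCl used to adjust pH. Replace the missing KCl with potassium gluconate. Keep your creatine phosphate system, because phosphoenolpyruvate inhibits at tens of micromolar. Keep sulfate and phosphate out of the incubation too, since a few millimolar of either costs about half the uptake.

Next, run 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. Subtract matched concanamycin samples, which also account for carryover and residual endogenous ATP, and adopt the concentration giving the largest difference. Use oxonol V to confirm that the vesicles stay energized. Repeat this titration whenever you change ATP.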